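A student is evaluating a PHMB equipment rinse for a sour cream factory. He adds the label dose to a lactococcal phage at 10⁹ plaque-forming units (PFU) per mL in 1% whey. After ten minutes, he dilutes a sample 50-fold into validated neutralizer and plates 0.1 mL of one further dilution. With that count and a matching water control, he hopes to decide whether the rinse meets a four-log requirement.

Plaques form wherever an infectious unit lands on the host lawn, and that unit may contain one phage or many.

**1. Why might his calculation mislead?**

PHMB can pull intact phages into groups. In principle, groups of ten look like one log of inactivation although nothing has died. His neutralizer control cannot show this, since its phages encounter only quenched rinse.

**2. What should he do instead?**

He should follow three independent exposures at 0, 2, 10, 20 and 30 minutes, plating full tenfold series. Each plate gives PFU/mL = plaques × 50 ÷ (0.1 × dilution). He should then confirm that neighboring plates differ about tenfold and that titers never rise beyond the control's variability. Only then should he calculate a log reduction in PFU.

**3. What can he conclude if titers keep jumping around?**

Aggregation is suspected, and inactivation cannot be quantified. The highest well-supported titer from ten minutes onward sets a floor on survival. If the control holds at 10⁹ PFU/mL, a floor above 10⁵ fails the rinse. Direct evidence for grouping is scant, so he should check by electron microscopy, where intact clusters suggest aggregation and empty heads indicate destruction.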